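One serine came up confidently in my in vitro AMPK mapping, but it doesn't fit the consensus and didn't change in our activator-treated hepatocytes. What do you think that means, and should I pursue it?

Most likely it's a real in vitro phosphorylation that has little relevance in cells. Concentrated kinase and a long incubation will modify accessible serines that AMPK would normally ignore, and a confident identification says nothing about occupancy or where the phosphate came from. I'd give it one round of checks before investing in antibodies or cell lines.

1. Recheck the localisation and sequence. Look for fragment ions that distinguish it from neighbouring serines and threonines. AMPK prefers a basic residue at −3 or −4 and hydrophobic residues at −5 and +4, so see whether a nearby residue fits better.

2. Check what the hepatocyte result means. If the peptide wasn't detected, you have no answer yet. If it was well quantified and flat while ACC Ser79 or Raptor Ser792 rose, that is good evidence against regulation by AMPK under those conditions.

3. Establish that AMPK is responsible. Compare the full reaction with no-ATP, no-AMPK and ideally kinase-dead controls. The site may have arrived on the substrate, or come from a contaminant or the LKB1 or CaMKK2 used for activation, so test that upstream kinase alone too. Even substrate made in E. coli can give sporadic phosphosites that a single control misses. Not every preparation does, so check yours by taking triplicates of substrate plus ATP, with and without AMPK, through identical digestion, enrichment and MS. The site's peak area should rise reproducibly with AMPK.

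4. Measure how efficient it is. Try 5 to 20 nM AMPK, 2 to 5 µM substrate and 200 µM ATP, sampling from 2 to 60 minutes alongside a known substrate. Estimate occupancy by Phos-tag or intact mass, with the alanine mutant for comparison. A few percent only at high enzyme points to a bystander site.

I'd pursue it if phosphorylation is fast, substantial and dependent on AMPK, especially if the serine is conserved. The next experiment would be targeted MS in control and AMPK α1/α2-deficient hepatocytes, with and without a direct activator such as MK-8722, normalised to total protein. That would also reveal a site already saturated by basal AMPK activity.

Otherwise, report it as an in vitro site without evidence of cellular regulation, crediting AMPK only if it rose above the controls, and put your effort into any sites that responded in both experiments.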